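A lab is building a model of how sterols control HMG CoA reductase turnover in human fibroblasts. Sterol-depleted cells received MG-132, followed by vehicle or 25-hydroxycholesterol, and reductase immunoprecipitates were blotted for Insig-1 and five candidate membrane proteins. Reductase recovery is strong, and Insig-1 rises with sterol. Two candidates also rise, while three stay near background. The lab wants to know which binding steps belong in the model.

Omitting a step asserts that binding does not matter, so first work out what a missing band means.

Let N be the amount of reductase precipitated and f the fraction carrying a given partner. After background subtraction, the bait signal is proportional to N and the partner signal to N × f. Partner divided by bait therefore tracks f.

MG-132 is added to raise N, on the assumption that f stays fixed. However, each partner has its own f, which can move either way. The drug can preserve reductase and increase bound Insig-1 while decreasing bound UBIAD1, a real partner. Good controls thus cannot validate the three negatives. Nor does the drug cancel between arms, since it can suppress the sterol response itself. The model needs f measured without inhibitor, so N must be protected by harvesting early.

1. Deplete sterols for 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate.
2. Add vehicle or 1 µg/ml 25-hydroxycholesterol in that medium for 45 minutes at 37°C, without MG-132. Leave out geranylgeraniol and extra mevalonate, because plentiful isoprenoids send UBIAD1 to the Golgi.
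3. Run an inhibitor-treated pair alongside to retest the negatives. If only two samples are possible, keep the inhibitor-free pair.
4. Lyse cold in 1% digitonin with protease inhibitors and immunoprecipitate, using sterol-treated lysate for control IgG. Use more cells if reductase is scarce.
5. Confirm that Insig-1 and UBIAD1 both rise with sterol in the inhibitor-free pair, then compare each candidate's partner-to-bait ratio across conditions.

The evidence for weakened binding is thin and concerns one partner in one cell line, so these candidates may prove unaffected. Step 3 checks that. Until then, mark their binding steps as unresolved and describe them as undetected in proteasome-inhibited cells.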